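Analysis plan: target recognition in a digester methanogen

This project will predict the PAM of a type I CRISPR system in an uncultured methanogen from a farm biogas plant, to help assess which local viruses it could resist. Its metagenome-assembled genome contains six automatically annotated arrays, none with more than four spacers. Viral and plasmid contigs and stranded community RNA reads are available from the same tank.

The obvious first move is to search with the annotated spacers. We will postpone this, because short arrays can be called with repeat bases attached to every spacer. About three quarters of those bases will mismatch real targets, and a 5′ addition puts the PAM inside the apparent match, beyond the help of wider flanks. How often this happens is unknown, so we will check directly.

Arrays will be grouped by repeat family and oriented from the RNA reads. Distinct spacers will be aligned flush left, then flush right, and each column scored by its commonest base's frequency. Where several consecutive terminal columns are nearly invariant, we will cut where conservation collapses and restore the block to every adjoining repeat, extending the outermost equally. Internal repeats must then agree. A single conserved base will not justify trimming.

After checking between neighboring arrays for missed spacers, we will search non-CRISPR sequence, filter on full-length mismatches, and plot deduplicated ten-base flanks from the spacer-matching strand. A candidate must adjoin the 5′ end and have support from several spacers. It will remain provisional without an interference assay.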